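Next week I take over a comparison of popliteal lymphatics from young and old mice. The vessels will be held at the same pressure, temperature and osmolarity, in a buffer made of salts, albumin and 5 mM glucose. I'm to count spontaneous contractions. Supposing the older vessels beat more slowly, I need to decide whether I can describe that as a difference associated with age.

Could the bath be producing the low rate? That concern applies when a supposedly neutral ingredient suppresses contractions. Mouse popliteal lymphatics slow in 23 mM glucose compared with 5 mM, and rat diaphragm lymphatics slow in sorbitol even when osmolarity is matched.

My buffer already has the reference concentration of 5 mM glucose, and it contains no sorbitol. Neither exposure occurs, so the way either solute acts has no bearing on this job. The ordinary comparison is the right one.

I'll mount and equilibrate the vessels as usual, alternate young and old animals across sessions, and record for the same duration in each. With the files coded, I'll divide contraction counts by minutes recorded. I'll average vessels from the same mouse so that each animal contributes one value, then calculate the difference between age groups and its confidence interval.

I'm keeping the buffer as written, and I'll report a clearly lower rate in the old mice as an age-associated reduction in contraction frequency.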